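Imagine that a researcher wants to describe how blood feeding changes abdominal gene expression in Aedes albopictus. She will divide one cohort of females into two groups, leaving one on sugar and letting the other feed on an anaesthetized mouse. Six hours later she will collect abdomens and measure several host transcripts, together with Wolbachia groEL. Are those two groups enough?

To answer that, ask what actually goes into the mosquito. Artificial meals are often made with heat-inactivated plasma, and that preparation has consequences. With human plasma in this species, hundreds of host genes differ between heated and unheated meals at six hours, and the rise in Wolbachia transcripts appears only with the unheated one. Someone comparing sugar with a heated meal can therefore miss a real response. That person needs a third group, fed unheated plasma from the same batch.

Now look at our researcher's meal. It passes straight from the mouse into the mosquito. Nobody has heated it, so there is no heating effect to separate from the feeding effect. Her two groups are enough.

Let's go through the work. First, she assigns females of the same age to the groups at random and houses them under the same conditions. Second, she lets the blood group feed, notes the time and keeps only engorged females, since unfed ones would dilute the response. Third, at six hours, she collects both groups together, so that time of day is matched. About four pools of five abdomens per group is a reasonable starting point.

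Fourth, she extracts RNA, removes genomic DNA and runs RT-qPCR for her targets and a host reference such as RP49, checking that the reference is steady across diets. Fifth, she subtracts the reference Ct from each target Ct and compares those values between groups, treating each pool as one replicate and giving confidence intervals. Her groEL assay measures Wolbachia RNA, so she would add DNA qPCR if she wanted to discuss bacterial numbers.

Finally, she describes the result as the response six hours after feeding on a mouse. She should go ahead with the sugar group and the mouse-fed group, just as she planned.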